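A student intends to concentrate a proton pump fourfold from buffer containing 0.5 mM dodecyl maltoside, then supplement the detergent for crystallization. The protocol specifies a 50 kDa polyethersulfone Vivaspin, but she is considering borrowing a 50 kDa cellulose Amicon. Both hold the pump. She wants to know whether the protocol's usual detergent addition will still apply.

Question 1. Does the shared cutoff justify the same addition?

No. In protein-free buffer, this detergent stays near 0.5 mM in the Vivaspin but roughly triples in the Amicon.

Question 2. Does that prove cellulose is responsible?

No. The membrane is the likely cause, but the manufacturers differ, so pore size or device design could explain it.

Question 3. What should she do?

She should keep the Vivaspin, assay buffer before and after a spin under her exact conditions, confirm once with the pump present, and top up from the measured level.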